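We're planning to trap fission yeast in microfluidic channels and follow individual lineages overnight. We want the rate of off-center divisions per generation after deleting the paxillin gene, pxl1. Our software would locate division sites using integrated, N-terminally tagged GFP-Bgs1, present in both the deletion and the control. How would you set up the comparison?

Load a deletion and a control with untagged Bgs1, and take your rate from those lineages. GFP-Bgs1 partially suppresses sliding and septation defects in pxl1Δ, so your proposed pair would probably underestimate paxillin's role despite their matching tags. Find septa with 5 μg/ml Calcofluor White instead. For each division, calculate 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearest tip. Divide the number exceeding 10% by all divisions scored, and report that as the rate.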